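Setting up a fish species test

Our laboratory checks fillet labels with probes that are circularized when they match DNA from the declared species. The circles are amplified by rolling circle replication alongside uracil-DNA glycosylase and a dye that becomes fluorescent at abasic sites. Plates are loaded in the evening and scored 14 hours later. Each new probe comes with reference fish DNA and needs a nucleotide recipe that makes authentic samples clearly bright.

1. Reserve the reader for all 14 hours. A quick daytime check favors the wrong recipe, because high dUTP fractions lead for approximately 100 minutes, while fractions under about 2% become brighter later.

2. Amplify circles from the reference DNA with dUTP making up 0, 0.5, 1, 2, 10 and 100% of a fixed 1 mM pool of dUTP plus dTTP. This spacing brackets the expected overnight choice of 1%, which is 10 µM dUTP with 990 µM dTTP.

3. Collect readings throughout, subtract the 0% well to remove background, and select on the 14-hour value. This is the decisive step, since fillets are scored at that time.

4. Inspect the curves for high fractions flattening while low ones still rise. If 0.5% is best, test lower, because the optimum may lie outside the series. Confirm the winner and adjacent fractions in replicate.

5. Repeat for any new probe, enzyme, dye or nucleotide concentration. Support for these guide values is limited, and your optimum may differ.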